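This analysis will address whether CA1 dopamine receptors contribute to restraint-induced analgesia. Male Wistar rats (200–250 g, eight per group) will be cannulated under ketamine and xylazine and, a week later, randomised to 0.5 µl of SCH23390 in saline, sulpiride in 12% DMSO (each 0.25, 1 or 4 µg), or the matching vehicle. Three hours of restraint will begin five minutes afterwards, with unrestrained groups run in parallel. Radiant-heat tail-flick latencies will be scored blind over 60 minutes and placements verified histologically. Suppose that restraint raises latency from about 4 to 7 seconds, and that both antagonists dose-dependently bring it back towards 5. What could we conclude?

I first ask whether the antagonists could shorten latency by themselves, without touching the stress response. They would have to lower it by about two seconds, which would be conspicuous against a four-second baseline. The parallel unrestrained groups test this, and I expect little change there from such small hippocampal infusions. Motor impairment would tend to lengthen latency, while the matching vehicles account for the DMSO and the infusion. A week also leaves ample time for the anaesthetics to clear.

Next I wonder about tail temperature, since a stressed rat constricts its tail vessels and a cooler tail takes longer to reach threshold. That could contribute to the rise. To explain the reversal, however, both drugs would have to warm the tail by several degrees, dose-dependently, from a hippocampal site. That seems less likely than altered pain modulation, and a skin temperature reading would check it easily.

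Finally I consider specificity. Half a microlitre is a conventional local volume, although some drug will spread beyond the verified tip, and SCH23390 can also act at serotonin 5-HT2 receptors at high local concentrations. Still, graded effects from two chemically unrelated antagonists make dopamine the more economical explanation, particularly if the lower doses are effective.

Provided the unrestrained drug groups stay near baseline, I would conclude that D1-like and D2-like receptors in or immediately around CA1 both contribute to restraint-induced antinociception in male rats. Each antagonist removes about two of the three added seconds, or roughly two thirds of the effect, which I would support with the restraint-by-dose interaction against its own vehicle. Because the drugs precede restraint, this most directly supports a role in the development of the analgesia, without separating that from its later expression. The remaining second could reflect incomplete blockade or other pathways, and the two drugs' effects should not be added together.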